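A measurement that needs two things to happen will overlook cases in which only one does. Vaccine side effects in trout are commonly graded on a scale built around adhesions, where abdominal tissues stick together. Abnormal pigment counts only at the severest grades, so a fish with pigment but no adhesions scores well. The scale reports harm only when it takes a particular course.

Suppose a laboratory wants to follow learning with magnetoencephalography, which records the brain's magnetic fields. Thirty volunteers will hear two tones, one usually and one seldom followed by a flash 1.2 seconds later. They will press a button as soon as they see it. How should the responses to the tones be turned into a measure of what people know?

Subtracting one tone's average from the other's may also carry a hidden condition. Knowledge corresponds to the trout's injury, and preparing to press corresponds to the adhesions. In electrical recordings, a wave called the P300 can be enhanced mainly before fast responses, probably because informed people use the cue only sometimes. Unhurried learners would be underrated.

Those findings vary between laboratories, and for magnetic signals this is only a suspicion. To test it, compare the two tones on trials matched for response time within each person, to within 5, 10 and 15 ms. Then compare the fastest and slowest thirds of trials with the strongly predictive tone. If the difference disappears in the first comparison and returns in the second, call it cue use, and measure knowledge by asking which tone foretold the flash.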